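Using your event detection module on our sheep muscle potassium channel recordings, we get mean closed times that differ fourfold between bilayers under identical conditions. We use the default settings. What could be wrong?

Most likely your bilayers contain different numbers of channels, since four channels give roughly a quarter of the closed time of one. Check in this order:

1. Look for stacked openings under strongly activating conditions, and use only single-channel bilayers for closed times.
2. Overlay the detected events on the trace. Default settings may count noise or miss brief openings, so use a half-amplitude threshold, a corrected baseline, and identical filtering and dead time.
3. Compare log-binned closed-time histograms. A few long silences can dominate the mean, in which case analyse closures within and between bursts separately.

If the difference survives, it is probably real variation between channels, such as in phosphorylation or oxidation. Report values per bilayer and use each as its own control.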